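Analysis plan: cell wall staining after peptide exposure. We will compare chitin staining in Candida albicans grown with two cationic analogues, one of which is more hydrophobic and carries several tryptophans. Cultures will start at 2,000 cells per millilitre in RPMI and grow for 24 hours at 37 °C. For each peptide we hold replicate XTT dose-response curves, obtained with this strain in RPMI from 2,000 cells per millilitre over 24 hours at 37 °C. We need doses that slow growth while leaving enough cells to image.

Doses will be read directly from the existing curves. Extra work would be needed if our potency figures came from brief killing assays in low-salt buffer. In that case a salt-tolerant analogue could inhibit dilute cultures at its buffer killing concentration, while a sensitive relative could need tens of times its own, and no common multiplier would serve. Our curves already match the planned medium, inoculum and duration, so each includes whatever effect salt has on that peptide.

For each analogue, we will subtract blanks, express the signal relative to untreated controls, and find the concentration that lowers it by 90% (IC90). We will start at one quarter to one half of that value, adjusting along the curve to leave enough biomass. No salt correction or additional pilot is required.

These fractions are only starting points, so a routine dilution plate will accompany the main cultures. We will compare staining with untreated controls once treated cultures show substantial but reduced growth and mostly intact membranes. Growth relative to controls will be reported with each staining result.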